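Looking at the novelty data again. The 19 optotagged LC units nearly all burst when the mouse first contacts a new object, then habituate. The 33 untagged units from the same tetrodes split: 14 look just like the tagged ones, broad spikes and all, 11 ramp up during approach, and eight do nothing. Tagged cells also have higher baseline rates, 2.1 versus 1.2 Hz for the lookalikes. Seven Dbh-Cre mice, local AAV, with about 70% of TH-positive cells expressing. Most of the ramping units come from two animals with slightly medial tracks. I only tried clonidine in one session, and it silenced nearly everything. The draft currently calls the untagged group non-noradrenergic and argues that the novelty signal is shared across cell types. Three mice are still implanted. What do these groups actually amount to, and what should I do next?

You most likely have one noradrenergic population, only partly tagged, plus a neighbouring population that ramps. The data don't yet show that the novelty signal is shared across cell types, so I'd remove that claim.

The 14 lookalikes are probably noradrenergic. With 70% expression, about ten of those 33 cells (19 tagged plus 14 lookalikes) would lack opsin, and limited light or weak expression could easily explain the rest. Their lower rate doesn't establish another type, since more excitable cells are easier to tag. The 11 ramping units may be medial neighbours, perhaps pericoerulear GABA cells or Barrington's nucleus, but location is confounded with animal, and ramping could simply reflect running speed. The eight unresponsive cells remain unidentified. One clonidine session settles little, because sedation also quiets other neurons.

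Start with the existing data. Compare tagged cells and lookalikes within each session to see whether the rate difference survives. Look for weak or late light responses, evoked spikes lost to collisions, and shared firing outside object encounters. Check cross-correlograms for a refractory gap too, since spikes shrink during bursts and one cell can split into two clusters. Then map the rampers onto the tracks and compare object approaches with speed-matched movement elsewhere, showing results by mouse.

In the three remaining mice, run novel and familiar objects, followed by a longer tagging series, say 100 pulses of 5 to 10 ms at 0.5 Hz at each of several powers from 0.5 to 10 mW. Add ten to twenty 1 s pulses, 15 to 20 s apart, because weakly expressing LC cells reach threshold slowly. If opsin is confined to TH-positive cells, count a consistent rate increase with matching waveforms as a tag, since LC cells appear to inhibit rather than excite their neighbours. Evidence on that is mixed and stimulation can arouse the mouse, so check that firing rises before any movement, that other nearby units stay flat or are inhibited, and that your result holds without the slow responders.

Finish with saline and then low-dose clonidine, around 0.05 mg/kg intraperitoneally, while tracking movement. Lookalikes that become tagged are your strongest evidence, and suppression that spares the rampers would be supportive. Mark the tips with lesions before TH staining.

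For the draft, use “identified noradrenergic”, “putative noradrenergic” and “unidentified”, assigning these without reference to the novelty response. Rest the main result on the 19 tagged cells plus any newly tagged ones, and present ramping as exploratory. A claim across cell types would need direct tagging, for example in Vgat-Cre mice.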